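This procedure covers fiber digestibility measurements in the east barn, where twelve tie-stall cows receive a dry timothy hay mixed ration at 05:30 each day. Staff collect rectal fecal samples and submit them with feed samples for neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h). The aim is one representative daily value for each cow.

1. Avoid relying on 05:30–09:30 samples alone, because fecal uNDF240h, and hence calculated digestibility, tends to be lowest then.
2. Collect at 13:30 for three days, because hour eight after feeding approximates the daily mean.
3. If two visits are possible, average 17:30 and next-morning 05:30 samples instead, so that peak and trough roughly cancel.
4. Using dry matter concentrations, calculate digestibility (%) as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].
5. Verify the schedule against round-the-clock composites from several cows, because its supporting evidence is limited.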